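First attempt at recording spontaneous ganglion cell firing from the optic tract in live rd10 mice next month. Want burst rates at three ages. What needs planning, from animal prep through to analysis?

I'd use terminal recordings under ketamine/xylazine, with separate cohorts at about P25, P60 and P120 to span active cone-era degeneration through to near blindness. Urethane is tempting for long sessions, but it can slow the retinal rhythm that drives bursting and make it more regular. Pilot on wild types first, because finding the tract is easier with strong flash responses.

1. Plan on six to eight mice per age, plus matched C57BL/6J controls, and confirm that your approval covers the procedure. Standardise cage lighting, which affects rd10 degeneration.

2. Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally at every age. This lasts about an hour, so check reflexes and top up earlier with 10% ketamine doses. Hold temperature at 37°C, lubricate the eyes and monitor breathing. Omit benzodiazepines, which can suppress the rhythm. Isoflurane is easier to adjust but can suppress firing, while awake head fixation is better if anaesthetic effects are a central concern. Urethane's effect is less certain in rd10 than rd1, so if you need it (1.2 to 1.5 g/kg intraperitoneally in divided doses, handled as a carcinogen), pilot both regimens and never pool them.

3. In adults, start around 1.7 mm behind bregma, 2.3 mm lateral and 4 to 4.5 mm deep. Check your atlas and refine with dye placements, especially at P25.

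4. Use 2 to 5 megohm tungsten electrodes, sampling at 30 kHz and filtering spikes at 300 to 5,000 Hz. Silicon probes cover more depth, but axons can be harder to isolate.

5. Advance slowly while flashing the contralateral eye, listening for brief axonal spikes. Older rd10 mice may not respond, so mark tracks with DiI or a small lesion.

6. Allow a fixed 30 minutes of dark adaptation, then record 10 minutes per unit. Finish some experiments with intravitreal tetrodotoxin, which should silence axons from that eye.

7. Keep stable units with under 1% of intervals below 1 ms. Fix the burst definition beforehand, such as three or more spikes with intervals under 20 ms, and check that conclusions survive other thresholds.

8. Report bursts per minute, firing rate and the fraction of spikes in bursts, with mouse as a random effect. Inspect autocorrelograms for rhythms around 3 to 10 Hz.

Record ECG and breathing alongside the spikes, since pulsation can move an axon in and out of range and mimic bursting.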